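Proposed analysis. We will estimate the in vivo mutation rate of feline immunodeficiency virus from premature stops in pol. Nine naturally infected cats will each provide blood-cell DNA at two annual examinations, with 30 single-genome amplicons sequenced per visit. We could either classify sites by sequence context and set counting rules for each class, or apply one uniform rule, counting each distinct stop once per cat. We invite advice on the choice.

Review. The uniform rule gives every match the same history. But identical changes may be copies of one rare event or separate hits on an easy target. Counting all copies exaggerates a rate, while merging separate hits understates it.

Both histories are plausible in these cats. Stop-bearing viral genomes can persist, probably through proteins supplied by intact ones, and proviruses are also copied when their cells divide. Meanwhile, host APOBEC3 enzymes repeatedly create the same stops in HIV-1 cellular DNA, even within small samples. Whether they contribute much in this feline material needs checking. If so, the uniform rule would discard real editing events and blend the remainder into a figure that readers would attribute to the polymerase.

I recommend classifying first. Test for excess G-to-A changes at tryptophan codons in contexts preferred by feline APOBEC3. If editing appears, report its target sites with their own rate, and collapse repeats there only on evidence of common descent, such as shared linked mutations outside hotspots.

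At the remaining sites, 60 genomes leave negligible room for coincidence at ordinary error rates. Pool both examinations and count an identical stop once per cat, unless it clearly arose in separate founder lineages. Retain every genome when summing opportunities, and include the uncollapsed estimate as a sensitivity analysis.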